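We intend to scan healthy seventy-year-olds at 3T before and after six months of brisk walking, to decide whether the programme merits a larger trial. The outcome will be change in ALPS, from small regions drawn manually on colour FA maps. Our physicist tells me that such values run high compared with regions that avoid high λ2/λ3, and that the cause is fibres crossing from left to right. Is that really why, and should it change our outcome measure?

That explanation is possible, but not settled. The gap is about 0.1, yet λ2/λ3 closely mirrors ALPS itself, so avoiding high ratios tends to lower the index whatever produces them.

At both visits, blinded to visit order, position regions on the usual map and on one excluding ratios above 1.8. If the usual regions contain more than a stray excluded voxel, report both change scores. Check several scans with a multi-fibre model, preferably at higher b. Switch outcomes if left–right fibres gather in the excluded voxels. Otherwise, base your decision on ordinary ALPS, with masked change as a sensitivity analysis.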